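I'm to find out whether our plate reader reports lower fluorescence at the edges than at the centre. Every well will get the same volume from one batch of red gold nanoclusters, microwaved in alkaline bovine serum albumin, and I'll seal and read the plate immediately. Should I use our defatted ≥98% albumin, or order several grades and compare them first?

Edge evaporation hardly matters in a sealed plate read at once.

I would, though, be relying on a single product, and manufacture can alter what a reagent does. Preparations of the blood protein alpha-1-antitrypsin differ in their anti-inflammatory effects, probably because purification changes one sulfur group. Here, bound fatty acids raise quantum yield, so equally pure albumin that hasn't been defatted does slightly better. Six palmitic acids per defatted albumin add about a quarter, even after synthesis.

To mislead me, however, that effect would have to differ between wells. Mine all share one batch, so any brightness factor cancels when I divide the edge signal by the centre signal. I'll use our defatted albumin as it is, subtract the blank and report that ratio.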